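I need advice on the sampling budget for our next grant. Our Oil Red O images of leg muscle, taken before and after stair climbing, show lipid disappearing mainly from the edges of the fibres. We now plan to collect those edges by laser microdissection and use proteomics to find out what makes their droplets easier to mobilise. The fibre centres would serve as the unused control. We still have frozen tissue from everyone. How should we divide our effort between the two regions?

A regional lipid map depends partly on the dye that produced it. Oil Red O weights the map towards the edge, and can show an unchanged centre where BODIPY 493/503 shows comparable losses in both regions. Your control may therefore be using its triglyceride too, and the proteomics could end up explaining a difference that does not exist.

Spend the first part of the budget checking this. Put each person's paired cryosections on one slide, fix them, label fibre type and laminin, and add BODIPY for 20 minutes in darkness. Image by the next day. In 13 or more fibres of each type per biopsy, apply identical thresholds and express stained area as a percentage of each region's area. Try both 2 and 5 µm edges, and test whether the change over time differs by region.

If the edge still loses more, proceed, ideally with electron microscopy as support, since BODIPY is only lightly validated for this purpose. If both regions fall similarly, drop the unused-control assumption and compare proteins before and after exercise.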